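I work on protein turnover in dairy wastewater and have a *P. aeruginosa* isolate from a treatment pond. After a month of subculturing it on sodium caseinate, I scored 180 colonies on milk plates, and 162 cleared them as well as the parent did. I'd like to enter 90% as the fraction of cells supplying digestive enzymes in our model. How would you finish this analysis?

Those clear zones form mainly when LasB cuts casein. Feeding on casein also takes a secreted aminopeptidase, which your plates do not report. In PAO1, rpoS mutants keep their zones but depend on others for this second enzyme, and can reach roughly one cell in four. Your 90% may include similar freeloaders.

Their useful signature is failure to use N-acetyl-L-glutamate (NAG) for nitrogen. That link is unexplained and established only narrowly in PAO1, so first confirm that your parent grows on NAG and that an rpoS mutant, ideally of the same background, does not.

Then spot all 180 isolates, with those controls, onto M9 agar made without ammonium and supplemented with 0.5% NAG and 0.5% sodium pyruvate. Incubate for 24 hours at 37°C. Provisionally remove any zone former with weak or absent growth from your supplier count.

Before fixing the model parameter, sequence rpoS in some that passed and some that failed, and test both groups on caseinate. Suppliers should thrive alone. Cheaters should struggle alone yet increase from 1% among suppliers.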